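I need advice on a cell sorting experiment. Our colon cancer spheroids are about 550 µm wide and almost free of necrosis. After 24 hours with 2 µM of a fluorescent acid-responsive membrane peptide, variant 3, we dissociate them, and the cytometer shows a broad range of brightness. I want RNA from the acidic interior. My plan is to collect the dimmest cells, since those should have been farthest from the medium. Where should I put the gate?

Collect cells that are positive for your peptide, pHLIP, and negative for the non-inserting control K-pHLIP. After a day of labeling, the acidic core should be much brighter than the surface, probably because inserted peptide stays and accumulates despite limited delivery. Your dim gate would favor the weakly labeled layer about 50-100 µm deep.

1. Repeat the 24-hour incubation on intact spheroids, using 2 µM pHLIP variant 3 together with K-pHLIP carrying a different dye.
2. Wash and dissociate them. Use unstained and single-color samples to set thresholds and compensate for spectral overlap.
3. Sort the pHLIP-positive, control-negative population as your acidic fraction. Exclude double-positive cells, because the outer 50 µm picks up moderate amounts of both peptides nonspecifically.
4. Keep pHLIP-negative cells for comparison.

Support for this layout comes from a single colorectal line, so section a few spare spheroids through the equator and verify that only pHLIP marks the center. Enriched transcripts for oxidative phosphorylation and fatty acid metabolism would add indirect evidence that you collected acid-exposed cells.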